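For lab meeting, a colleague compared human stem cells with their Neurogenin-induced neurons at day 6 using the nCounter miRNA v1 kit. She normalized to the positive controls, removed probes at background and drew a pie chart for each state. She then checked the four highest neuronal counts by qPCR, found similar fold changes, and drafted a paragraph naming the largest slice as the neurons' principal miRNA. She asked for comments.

Her validation covers only what the panel saw. Biology predicts abundant miR-124 here, and v1 can leave it at background even when it outnumbers everything else. She should assay it in the same RNA, together with two well-counted miRNAs as anchors. If it was missed, she should multiply each anchor's counts by 2^(anchor Cq − miR-124 Cq), average the results within each sample, and insert that value as an approximate, qPCR-derived count. Both pies then need redrawing from the new totals, because every other slice shrinks and the leader may change.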